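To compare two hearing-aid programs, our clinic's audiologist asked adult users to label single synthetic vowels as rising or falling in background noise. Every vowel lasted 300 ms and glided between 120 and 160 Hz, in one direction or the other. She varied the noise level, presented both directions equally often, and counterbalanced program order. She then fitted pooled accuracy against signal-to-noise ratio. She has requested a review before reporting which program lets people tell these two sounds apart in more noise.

The analysis is suitable. The concern with one-sound up/down tests arises when overall pitch differs among trials, either because the base is roved or because steeper sweeps extend higher. Listeners then lean toward "rising" for the higher sounds, creating a bias that changes with the stimulus. An odd-one-out design with a shared range is the usual cure.

In this test, every vowel covers 120 to 160 Hz, and difficulty is set by the noise. There are no higher or lower ranges to pull the answers around, so a redesign would gain little.

She can keep one psychometric curve per person and program, with a 50% floor and a fitted lapse rate. She should take the signal-to-noise ratio at the same criterion throughout, such as 75% correct, subtract one program's value from the other's within each person, and report the mean difference with its confidence interval.

Listeners might use the starting or ending pitch to identify a vowel. That is a legitimate cue for her question, which is whether these two sounds can be told apart.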